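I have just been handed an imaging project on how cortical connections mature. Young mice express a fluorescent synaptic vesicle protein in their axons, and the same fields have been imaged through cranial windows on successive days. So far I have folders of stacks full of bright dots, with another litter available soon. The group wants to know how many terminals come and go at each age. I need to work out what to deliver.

Presynaptic puncta in immature axons can shift, divide and fuse in minutes, so I cannot know which of today's dots were yesterday's. If I pair them anyway, a traveler becomes one death and one birth. Could I keep just the big ones? No, some of those travel as well. Loosening the distance cutoff would only pair up neighbors. Worse, younger puncta travel farther, so I might produce a convincing but false decline in turnover.

What the folders can give me is net change. I'll find the same volume from vessel shadows, try diameters of 0.5–5 µm, then lock the settings and count in 3D. Sessions where bone intrudes or mean dot brightness shifts must go. Density is count/volume, and percentage change is 100 × (D₂ − D₁)/D₁, averaged over three days if noisy. I'll graph every field first, since pooling can hide rises and falls, and include mouse as a grouping factor. A flat line could still conceal equal gains and losses.

To follow individuals, I need movies from the next litter at each age, with one stack per 30 seconds for up to half an hour. I'll track in 3D and provisionally call anything over 0.1 µm/s movement, after checking that still dots jitter less than that. A Gaussian mixture on diameters will separate small from large, perhaps near 2.5 µm, and each class gets its own fraction moving per five-minute window. Movers get a speed, plus path length and net displacement, both divided by movie duration. Splits and merges get separate rates of 100 × events/(puncta × minutes).

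I should tell the group that this rests on limited evidence, and that I can't put a number on the inflation. Nor can I call these dots synapses without a postsynaptic marker. I'd reconsider pairing only if our movies showed negligible movement beyond the matching radius.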